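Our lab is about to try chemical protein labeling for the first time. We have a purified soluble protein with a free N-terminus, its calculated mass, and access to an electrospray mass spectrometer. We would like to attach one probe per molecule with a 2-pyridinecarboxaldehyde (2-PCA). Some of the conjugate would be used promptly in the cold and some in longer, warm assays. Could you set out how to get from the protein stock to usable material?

Base your decision on how many labels remain after dialysis. Although 2-PCAs target the N-terminus, roughly a quarter to two-thirds of the lysine-free cytochrome CjX183-D stays doubly labeled, whereas dialysis clears the extras from RNase A and myoglobin. Only a measurement will place your protein, so start with one aliquot.

1. Combine 50 µM protein with 100 equivalents of 2-PCA at pH 7.5, and incubate for 23 hours at 37 °C.
2. Take an intact mass spectrum and estimate the unlabeled, singly labeled and multiply labeled shares. Include peaks 18 Da above the expected dehydrated products.
3. Dialyze for 24 hours at 4 °C, accepting some label loss, and measure again. Judge selectivity from this spectrum.
4. Continue dialysis for the duration and at the temperature of each assay, then recount. Temperature matters, as RNase A loses little label over two days at 4 °C but more than half at 37 °C.
5. If extras survive step 3, or yield or retention is poor, repeat these steps with other 2-PCAs, a triazolecarbaldehyde, an oxazoline and 2-ethynylbenzaldehyde. Any of them can overlabel, and the last two modify lysine. If ethynylbenzaldehyde overlabels, drop to 10 equivalents, which can give single labeling at lower conversion.
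6. If position matters, locate the labels, since even a count of one identifies no site. Begin with digestion and tandem mass spectrometry. This can fail on CjX183-D, whose covalently bound haem obstructs mapping. The alternative is to react and dialyze a control that is completely blocked at the N-terminus and unaltered elsewhere. Label on that control demonstrates another site, and its absence points to the N-terminus.

When the cold dialysis leaves no extras and enough single label lasts through your assay conditions, prepare the full batch with that reagent.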